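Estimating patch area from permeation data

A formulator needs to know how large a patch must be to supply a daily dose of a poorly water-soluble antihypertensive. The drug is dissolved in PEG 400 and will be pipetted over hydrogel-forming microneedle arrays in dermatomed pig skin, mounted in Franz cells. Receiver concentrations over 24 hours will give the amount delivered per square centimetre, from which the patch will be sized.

A first estimate of area is the daily dose divided by daily delivery per square centimetre. That figure is meaningful only if the needles stay inserted. They barely swell in PEG 400 and must draw water from the skin. Under a loose mesh weight they can lift out first, giving empty receivers that lower the mean and inflate the patch.

Secure each array with a clamped grid:

1. Fix the skin beneath a 0.5 mm steel spacer ring, which surrounds the array and leaves room for swelling.
2. With dental wax underneath, press the array in for 30 seconds.
3. Cover ring and array with a rigid, open steel grid.
4. Clamp donor, grid, spacer and skin to the receiver.
5. Only then add about 1 mL of solution, and seal.

Maintain sink conditions, sample by 15 minutes and include needle-free controls. Before calculating area, confirm that the needles finished swollen and embedded. Support for these dimensions is limited, so pilot the spacer against your own backing thickness and swelling.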